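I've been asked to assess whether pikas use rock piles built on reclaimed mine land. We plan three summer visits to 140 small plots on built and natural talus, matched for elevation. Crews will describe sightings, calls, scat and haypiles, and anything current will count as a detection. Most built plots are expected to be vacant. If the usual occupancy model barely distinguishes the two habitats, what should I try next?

Elevation would be the obvious confounder, but the matching covers that.

What bothers me is that a single judgment can turn a negative into a positive, with no way back. Given enough negatives, even careful people will produce a fair number of these. Plant genomicists get something similar when reads with no home in the reference settle on related repeats and are reported as variants. Deeper sequencing can actually reduce their accuracy.

So I shouldn't start by adding visits. My homeless reads are calls from beyond the plot, along with old pellets that look recent. Whichever habitat has more empty plots has more room for false occupants, so I could end up declaring the rock piles a success when they aren't.

I'll split the records by sign and grade each from the descriptions. Confident sightings confirm presence, as does fresh scat stuck together with mucus or accompanied by a fresh haypile. Loose fresh pellets, lone haypiles and calls stay ambiguous. Scat thus falls in both grades, and is found too often to discard. Each sign gets its own true and false detection probabilities, made estimable by fixing false detection at zero for confirmed records. Then I'll compare the habitat effect with and without false positives, since merely separating the signs is unlikely to change much.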